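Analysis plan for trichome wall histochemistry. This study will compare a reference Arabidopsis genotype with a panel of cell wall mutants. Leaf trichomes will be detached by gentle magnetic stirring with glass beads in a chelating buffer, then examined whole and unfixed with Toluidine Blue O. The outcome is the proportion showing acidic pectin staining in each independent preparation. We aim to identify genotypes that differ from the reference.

Staining will last 60 minutes, subject to a pilot. The few minutes that suffice for sections or vortexed trichomes leave most stirred trichomes faint, probably because intact cells are less permeable. An early reading could therefore miss most positives and make fragile genotypes appear richer in pectin.

Because support for an hour is qualitative, the reference and several contrasting mutants will first be read at 5, 30, 60 and 120 minutes. One time at which every stained fraction has reached a plateau will apply throughout. Vortexed trichomes will confirm that the dye works.

Stirring speed and duration will be constant. Rinsed suspension (20 µL) and 0.02% (w/v) aqueous dye (20 µL) will be incubated in closed tubes, in darkness, at room temperature. Aqueous mounts will be scored by brightfield as pink-purple, blue-green, mixed or faint/unstained.

Each proportion will equal the category count divided by all trichomes examined. We will neither exclude unstained cells nor score broken ends alone. Widespread paleness will prompt longer staining before interpretation, and Ruthenium Red will provide independent confirmation.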